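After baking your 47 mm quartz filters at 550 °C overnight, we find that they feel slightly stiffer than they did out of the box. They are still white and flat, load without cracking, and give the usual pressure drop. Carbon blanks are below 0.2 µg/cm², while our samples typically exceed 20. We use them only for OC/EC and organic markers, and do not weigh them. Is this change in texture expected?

Yes, slight stiffening is normal after baking quartz filters at 550 °C, and nothing you describe suggests a problem. The likely reason is that heating removes adsorbed water and alters the fibre surfaces a little, so the fibres slide past one another less easily. The temperature is far too low to melt them.

Your checks cover what matters. The filters load intact, the pressure drop is unchanged, and the blanks are under 1% of a typical sample. Baked filters can shed a few more fibres, but that is mainly a concern for weighing, so you can keep your procedure as it is.

Handle them by the edge with clean, flat forceps, avoid overtightening the holder, and store them sealed in baked foil. Freshly baked quartz readily adsorbs organic vapours, so keep taking field blanks and freeze the filters after sampling. If a later batch starts cracking, check the furnace for overshoot and try a shorter bake, as four to six hours is usually enough.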